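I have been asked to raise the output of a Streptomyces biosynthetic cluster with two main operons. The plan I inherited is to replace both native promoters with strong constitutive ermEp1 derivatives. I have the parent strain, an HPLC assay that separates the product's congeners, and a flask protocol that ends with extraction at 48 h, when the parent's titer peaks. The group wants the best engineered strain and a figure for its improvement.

That 48 h harvest was chosen for the native promoters, which I am about to remove. "Constitutive" does not promise an early start. With ermEp1 derivatives, production can begin about half a day later and continue for days longer, so my best strain could look poor at 48 h. I need to measure timing, strength and balance separately.

First, I will randomize both promoters together, preserving the −10 and −35 boxes, in a host that tolerates the product. I will screen about a hundred clones at around 90 h, since many may make nothing and few may beat the parent.

The time course matters most. I will sample the parent and selected clones in triplicate every 12 h for at least 96 h, with extra points between 12 and 30 h. I will record dry biomass and every congener, because later production may change both growth and the product mixture. Onset is the interval between the last negative and first positive samples. I will continue until production plateaus, then compare strains at their own best harvest times.

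Next, I will fuse each native and synthetic promoter to a reporter in our production host and medium. At the same sampling times, I will calculate specific activity as (sample activity − promoterless activity) / dry biomass. RNA measurements will check expression within the cluster.

I will choose the winner on product. Two strong promoters can favor a minor congener while lowering the total, and one strong promoter with a moderate partner may yield more. Single replacements will show whether both changes are needed.

The evidence for the delay is narrow, and late transcription is a likely but unproven cause. If the product inhibits its host, my screen could itself favor late promoters. I will schedule for a delay and let my curves establish its size.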